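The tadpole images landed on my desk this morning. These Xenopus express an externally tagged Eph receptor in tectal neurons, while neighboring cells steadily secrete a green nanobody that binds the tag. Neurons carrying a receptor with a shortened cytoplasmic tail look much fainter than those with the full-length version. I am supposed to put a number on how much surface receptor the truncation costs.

Before calculating a loss, I need to know where the light comes from. With label always available, receptors carry it inward and can build an endosomal pool that outshines the membrane, even with some quenching and breakdown. A tail deletion that prevents internalization could therefore give a faint neuron with plenty of surface receptor.

I will start with full-length controls, summing diffuse and punctate green and checking the spots against Rab7 and AP-2 to help separate endosomes from surface clusters. Supposing three quarters proves internal, a complete uptake block would cause dimming unless surface signal at least quadrupled.

Next I will measure total green and puncta per micron for both constructs. If the truncation lowers both, reduced uptake becomes my first suspect. A cytoplasmic red tag will reveal poor expression or retention in the soma, and I will confirm nanobody secretion.

This behavior is not established for our receptor. If control signal turns out to be mostly on the membrane, the argument fails. Otherwise, the requested number needs a surface-selective readout, such as pHluorin.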